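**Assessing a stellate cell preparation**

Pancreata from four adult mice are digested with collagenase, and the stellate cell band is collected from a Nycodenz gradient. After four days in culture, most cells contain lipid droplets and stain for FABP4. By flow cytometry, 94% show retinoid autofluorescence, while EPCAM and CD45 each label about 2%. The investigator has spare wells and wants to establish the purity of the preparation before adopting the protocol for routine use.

The customary approach is to report the retinoid-positive fraction as the purity, but this overlooks mesothelial cells. They cover the pancreas and can collect in the same band, probably because their density is similar. They express Fabp4, many appear to pass the retinoid gate, and excluding EPCAM, CD45 or CD31 should not be expected to remove them. A culture can pass all these checks while being roughly one-third mesothelial, so this population must be measured directly.

1. Sample on the day of culture when experiments will begin, since proportions can shift with time.
2. Co-stain for SCA1, which marks stellate-type fibroblasts, and GPM6A, which marks mesothelium. Divide each count by the total number of nucleated cells.
3. Run qPCR for the mesothelial genes Msln and Upk1b and the fibroblast genes Dpt and Ly6a, which encodes SCA1. Pdpn and Pdgfra are unsuitable because both populations express them.
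4. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells. SCA1 provides the essential separation. It is sensible to exclude CD31 and CD45 too, because endothelium and some leukocytes carry SCA1. Do not select on LY6C or DPP4, which mark only subsets of the fibroblasts.
5. Repeat the stain and qPCR. Msln and Upk1b should drop sharply relative to unsorted cells, with Dpt retained. At least 90% SCA1-positive fibroblasts and under 5% GPM6A-positive cells is a reasonable initial target, although no cutoff has been validated.
6. Compare Acta2 in sorted and unsorted cultures, because sorting may activate the cells.

Evidence on the usual mesothelial fraction is thin, and the estimate may vary with the assay and the age of the culture. Report the fractions counted in your own preparation. This gate applies to mice and cannot be transferred to human tissue, because SCA1 has no direct human ortholog.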